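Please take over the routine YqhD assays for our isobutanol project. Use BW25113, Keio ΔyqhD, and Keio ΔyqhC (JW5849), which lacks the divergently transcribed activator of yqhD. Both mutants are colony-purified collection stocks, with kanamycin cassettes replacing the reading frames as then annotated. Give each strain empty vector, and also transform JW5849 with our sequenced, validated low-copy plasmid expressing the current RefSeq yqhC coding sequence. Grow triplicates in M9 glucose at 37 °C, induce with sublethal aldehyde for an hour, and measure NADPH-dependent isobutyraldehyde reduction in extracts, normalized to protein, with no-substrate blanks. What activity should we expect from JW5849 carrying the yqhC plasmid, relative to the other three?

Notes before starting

The simple expectation is high activity in induced BW25113, low activity in both mutants, and rescue by the plasmid. Before writing that down, I need to be satisfied that missing YqhC is the only thing wrong with JW5849.

Could background hide the differences? YahK and Ahr also reduce isobutyraldehyde with NADPH, and no-substrate blanks won't subtract them. Still, ΔyqhD measures that floor, and induced YqhD should stand above it. The plasmid doesn't worry me either. It is sequenced, validated and low copy, the aldehyde supplies the inducing signal, and empty vector evens out the burden.

What bothers me is that the deletion follows the old annotation while the plasmid follows the current one. Keio replacements remove nearly everything after the assigned start codon, which is harmless to a divergent neighbour only if its control sequences lie outside that stretch. These two genes start close together, with the yqhD promoter and YqhC binding site squeezed between them. As I recall, yqhC was once annotated with a longer amino terminus. Any such extension points straight toward yqhD, so deleting it could take out the very DNA that YqhC acts on. I haven't confirmed which start was used for this strain, so this remains a risk, but colony purification would do nothing about it and no amount of plasmid-encoded activator could repair it.

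Might the cassette drive yqhD instead? Its resistance gene runs in the direction of the gene it replaced, away from yqhD, so I wouldn't count on much expression, and certainly not an aldehyde response.

My forecast is little or no rescue: JW5849 with the yqhC plasmid should resemble its empty-vector partner, close to ΔyqhD and well below BW25113. I put that at somewhat better than even, since it hangs on the deletion endpoint. I'll run the assays as requested and sequence from the cassette into yqhD alongside them, so that a flat result isn't wrongly blamed on the plasmid.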